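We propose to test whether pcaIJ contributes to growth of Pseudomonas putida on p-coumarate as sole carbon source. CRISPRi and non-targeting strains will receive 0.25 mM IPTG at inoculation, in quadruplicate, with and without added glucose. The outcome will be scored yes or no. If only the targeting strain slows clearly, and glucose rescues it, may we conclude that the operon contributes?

Review: These cultures must grow out while already handicapped, an arrangement that can favour the least affected cells and shrink an apparent defect. That may be why pcaIJ repression from inoculation can leave a minimum growth rate nearly twice that obtained by inducing in early exponential phase with about three doublings to spare.

The same weakening may well occur here. It would mislead, however, only if you were sizing the defect or interpreting its absence. You ask a yes-or-no question about a clear slowdown, which overgrowth by weakly repressed cells cannot create. Your controls address inducer effects and general toxicity, so the conclusion would stand. Induce at inoculation as proposed.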